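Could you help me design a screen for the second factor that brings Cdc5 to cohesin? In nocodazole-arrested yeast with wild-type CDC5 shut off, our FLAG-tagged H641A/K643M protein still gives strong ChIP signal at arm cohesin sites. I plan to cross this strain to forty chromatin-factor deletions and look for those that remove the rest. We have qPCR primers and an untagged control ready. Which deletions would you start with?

Hold the crosses, because your signal does not yet imply a second factor. H641A/K643M disables the phosphate pincer but leaves the peptide-binding cleft intact. Despite its poor binding in vitro, you should expect it to retain half or more of normal recruitment to cohesin.

First build W517F/V518A/L530A, which disrupts the cleft. Adding W517F to your present construct is another option. Use the native promoter and keep your shutoff copy, since the triple cleft allele cannot sustain growth. Block cells in G1, shut off wild-type CDC5 for about 30 minutes, and release into nocodazole with it still off.

Run both mutants alongside your controls, confirm equal protein levels, and convert ChIP/input at each arm site to (mutant − untagged)/(wild type − untagged).

I expect the new allele to fall near zero, leaving little to screen for. To guard against a folding artifact, check that Scc1 with alanines at serines 183, 194, 195, 219 and 220 still loads but fails to recruit Cdc5. Screen only where signal survives cleft disruption. Subtelomeres would be a better place to look.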